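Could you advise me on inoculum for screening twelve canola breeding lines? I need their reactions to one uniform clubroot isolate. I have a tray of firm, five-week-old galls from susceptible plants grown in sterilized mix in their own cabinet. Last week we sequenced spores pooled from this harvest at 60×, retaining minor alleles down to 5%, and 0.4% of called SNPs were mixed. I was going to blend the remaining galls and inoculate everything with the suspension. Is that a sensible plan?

Yes, go ahead and blend them. Bulk spores cause trouble when galls contain several genotypes, as field collections commonly do, because a line's reaction then reflects a mixture. In that case I would raise isolates from individual washed, spore-filled host cells, which usually give nearly pure material and establish much more reliably than single spores.

Your sequencing already answers that concern. It describes this very harvest, it had adequate depth, and the filter retained mixed calls. Your 0.4% meets the working limit of about 1%, so another isolation would cost at least five weeks with little to gain.

Homogenize the galls in water, filter through cheesecloth, count spores in a haemocytometer, and dilute to your standard assay concentration. Give every seedling the same dose. Randomize replicate pots, including a susceptible check and uninoculated controls, and rate the roots at your usual time, provided the check is well galled.

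Report the reactions as applying to this nearly pure isolate. They do not establish how the lines would perform against a whole field population.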